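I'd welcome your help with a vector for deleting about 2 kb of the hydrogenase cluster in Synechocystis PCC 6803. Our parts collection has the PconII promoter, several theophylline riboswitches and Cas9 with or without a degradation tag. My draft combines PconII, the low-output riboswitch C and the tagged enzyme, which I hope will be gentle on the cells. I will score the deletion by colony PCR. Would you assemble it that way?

Most people would start by choosing the weakest parts to protect their transformants, but I would change all three. With a fluorescent reporter, riboswitch C is leaky as well as weak. PconII designs appear to edit poorly. And tagged Cas9, though adequate for easy edits in Synechocystis, can fail on a deletion of your size that untagged Cas9 completes, likely because too little is present after induction.

Build untagged Cas9 behind Ptrc, its full leader and riboswitch B, on RSF1010 with your template and a weakly expressed guide. Select without inducer, then plate fresh colonies directly on 0.25 mM theophylline. Screen green, unbleached colonies by PCR after 10–14 days.

Is that certain to give your deletion? No, because a particular site can yield no edits. You can rely on it being more versatile than tagged Cas9. The stronger riboswitch E* behind a weakened Ptrc does better on some deletions, but gives few transformants with some guides. Make the B construct first, and accept colonies for loss of the wild-type allele, however much or little killing you see.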